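Can adding trials make an estimate worse? It can when measuring how strongly people correct their movement errors. Early trials mostly reflect learning the apparatus, and including them pulls the estimated correction rate down, so analysts fit only the settled trials. Any measure can be muted by observations generated by a different process.

**Exercise**

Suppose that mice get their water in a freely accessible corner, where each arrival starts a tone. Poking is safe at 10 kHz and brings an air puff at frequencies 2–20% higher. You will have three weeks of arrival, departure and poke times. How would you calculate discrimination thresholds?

**Solution**

This record also mixes processes. Drinking attempts correspond to settled trials, while momentary visits, probably often unrelated to thirst, correspond to the early ones. Scored as withholding, they add false alarms, depress d′ and raise thresholds. Because they occur throughout testing, separate them by duration instead of order.

Plot safe-visit durations and, if a distinct brief peak appears, choose a cutoff covering it, below which almost no visits contain pokes. Apply it to safe and punished visits alike. Calculate d′ = z(H) − z(F), where H and F are the withholding rates on punished and safe visits, and find where it crosses 1. Since a fast departure is sometimes true avoidance, give the all-visit threshold alongside.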